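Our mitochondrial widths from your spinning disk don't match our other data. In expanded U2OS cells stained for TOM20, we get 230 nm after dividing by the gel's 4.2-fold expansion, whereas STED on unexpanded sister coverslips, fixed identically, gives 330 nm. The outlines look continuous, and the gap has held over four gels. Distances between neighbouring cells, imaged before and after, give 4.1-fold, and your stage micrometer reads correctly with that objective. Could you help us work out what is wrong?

Most likely the mitochondria expand less than the gel, about 2.9-fold if STED is right. Distances between cells wouldn't reveal that, and outlines can stay continuous.

- Incomplete homogenisation is my first suspect. Compare your usual denaturation with two and three times as long at 95°C, or digest longer if you use proteinase K. If widths stay low, reduce the fixation, especially glutaraldehyde.
- Measurement differences may contribute, since blur and antibodies inflate STED outer widths. Compare peak-to-peak membrane distances in both datasets, though labelling alone is unlikely to explain 100 nm.

The quickest decisive test is to image the same mitochondria by STED and then after expansion. If their width ratio stays below 4.2, use that measured factor for mitochondria, checked per condition, or report STED widths.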